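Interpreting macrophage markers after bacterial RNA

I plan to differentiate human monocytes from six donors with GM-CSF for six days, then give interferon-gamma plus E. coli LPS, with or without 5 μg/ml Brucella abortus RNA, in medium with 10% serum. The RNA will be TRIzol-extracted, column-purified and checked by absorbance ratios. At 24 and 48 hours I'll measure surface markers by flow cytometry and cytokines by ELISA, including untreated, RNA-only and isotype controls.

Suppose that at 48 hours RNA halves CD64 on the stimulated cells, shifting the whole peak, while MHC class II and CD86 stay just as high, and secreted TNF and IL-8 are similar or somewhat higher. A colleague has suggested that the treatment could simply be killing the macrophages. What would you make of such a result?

Let's follow a macrophage through these two days. It meets interferon-gamma and LPS, releases much of its TNF within hours, and builds up CD64 more slowly. Meanwhile, serum nucleases cut the RNA, but fragments taken into endosomes can still signal through sensors such as TLR8. Could that extra stimulation kill the cell?

To halve CD64 across the whole peak, injury would have to affect most of the cells we measure. We would then expect MHC class II and CD86 to suffer too, usually with altered scatter or a separate dim population. Instead, both stay high. Death of a minority would not move the entire peak, and cells that detach and are lost cannot contribute low CD64 readings. Sustained TNF and IL-8 argue against heavy early killing, although they say less about hour 48 because they accumulate in the medium. Some late death is possible, but it is a poor explanation for this pattern.

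Could the cell be responding to something carried along with the RNA? Column purification should leave very little phenol or guanidine, and trace Brucella LPS is a weak agonist beside the E. coli LPS we are already adding.

We would read this as a selective reduction of surface CD64 on macrophages that remain inflammatory, with killing an unlikely cause. A viability dye and recovered cell counts in the same run would answer our colleague directly. The RNA modifies part of the interferon-gamma/LPS response, but these results do not show a general block of M1 polarization or a switch to M2.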